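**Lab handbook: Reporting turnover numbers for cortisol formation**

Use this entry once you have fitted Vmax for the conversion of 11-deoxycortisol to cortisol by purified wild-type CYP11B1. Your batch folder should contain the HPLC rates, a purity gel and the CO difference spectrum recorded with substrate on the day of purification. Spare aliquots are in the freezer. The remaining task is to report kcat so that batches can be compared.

Because kcat = Vmax / [E], any enzyme you overlook inflates the answer. Counting half would double it.

1. **Remeasure the concentration.** Substrate-saturated CYP11B1 is only partly reduced by dithionite, so the filed spectrum undercounts it even if the signal reached a plateau. No established correction factor exists.

2. **Prepare two samples near 1 µM.** Use room-temperature 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20 in 1 cm cuvettes. Two samples let you cross-check the result.

3. **Take absolute spectra after every addition.** Blank with the same mixture lacking enzyme, since difference traces conceal ferric protein. Expect an initial peak near 417.5 nm. One near 392 nm suggests that something is already bound.

4. **Measure the first sample without reductant.** Add 400 µM 11-deoxycorticosterone from concentrated DMSO stock. Check that the peak shifts to about 392 nm and that extra steroid has no effect. A leftover shoulder calls for a check for imidazole or other competing ligands. The stock concentration in µM is A393 × dilution / 0.096.

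5. **Give the second sample 5 mM Cymal-5 and no steroid.** This detergent makes complete conversion possible. Add a few grains of fresh dithionite, save a scan, then bubble CO gently.

6. **Verify conversion when the 448 nm peak is highest.** The complex is unstable, so scan repeatedly. A remaining 392 nm band signals incomplete reduction, and one at 420 nm suggests inactive P420. If neither appears, subtract the saved scan and calculate (ΔA450 − ΔA490) × dilution / 0.091.

7. **Compare the estimates.** If step 6 fails its checks, the CO value is only a lower bound, so use step 4. That estimate uses a generic coefficient and may include inactive heme, making purity and a clean shift essential.

8. **Divide Vmax by the enzyme concentration in the reaction.** Use matching units. Never carry Cymal-5 into rate measurements, because it may bind as a substrate does.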